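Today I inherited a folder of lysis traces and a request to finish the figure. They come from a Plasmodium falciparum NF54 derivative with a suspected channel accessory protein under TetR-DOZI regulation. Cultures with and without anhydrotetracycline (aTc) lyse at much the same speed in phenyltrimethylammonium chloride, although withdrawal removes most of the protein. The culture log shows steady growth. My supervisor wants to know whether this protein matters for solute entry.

A quick caption saying "transport remains normal after knockdown" could describe two defective cultures as normal. I only know that they resemble each other. If the modification had already reduced transport on aTc, dividing one by the other would hide it. The growth log cannot reassure me, because rich medium can mask poor uptake.

So I need to thaw the original NF54. Once the derivative has spent about four weeks free of any blasticidin S, I will run both lines at the same stage, with and without aTc, and convert each half-time to its reciprocal.

My first number will be B, the derivative's activity on aTc divided by NF54's on aTc. Next comes W, the derivative's activity off aTc divided by its activity on aTc. As long as aTc does nothing to NF54, B × W tells me how much normal transport survives. I will plot all three with confidence intervals.

If B is low, I will look for the cause using other clones, a tag-only line and an aTc titration, remembering that failed rescue settles nothing. If both ratios are near one, residual protein might be doing the job, and I will propose a knockout.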